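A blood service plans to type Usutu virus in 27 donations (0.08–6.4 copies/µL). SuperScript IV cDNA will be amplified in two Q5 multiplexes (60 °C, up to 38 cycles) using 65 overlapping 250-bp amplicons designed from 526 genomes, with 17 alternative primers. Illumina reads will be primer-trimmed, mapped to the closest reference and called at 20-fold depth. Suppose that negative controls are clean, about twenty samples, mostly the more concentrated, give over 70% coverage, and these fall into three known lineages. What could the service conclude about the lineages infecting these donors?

Tiled amplicon sequencing recovers a genome as many short, overlapping pieces, and lineage assignment draws on variants spread across them. Over 70% of an approximately 11 kb genome provides more than 7.5 kb, which is ample for placing Usutu virus in a known lineage.

Could primer mismatches have hidden a lineage? They would have to disable a large share of the 65 amplicons. That is unlikely when Usutu lineages differ by only a few per cent and the scheme draws on 526 genomes with alternative primers. Recovery also spans three lineages and mainly follows concentration. At the lowest concentrations, a reaction receives about one template copy or fewer, which readily explains the failures.

The service can conclude that at least three known lineages infected these donors, and can confidently assign the roughly twenty well-covered samples, with the clean controls arguing against contamination. It can report the lineage counts for that group, about three quarters of the donations. The remaining seven or so should be listed as untyped unless their partial sequences support an assignment.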